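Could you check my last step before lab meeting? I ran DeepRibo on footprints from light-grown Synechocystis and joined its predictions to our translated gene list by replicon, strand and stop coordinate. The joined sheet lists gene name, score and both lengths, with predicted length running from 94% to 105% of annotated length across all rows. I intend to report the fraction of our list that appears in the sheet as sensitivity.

Counting shared stops can overstate recovery when a caller returns little fragments from within bacterial genes, because those fragments end where the full genes do. Your length columns rule that out. Every matched prediction is within a few percent of its gene's length and ends at the same place, so the two cover nearly the same stretch of DNA.

Keep your calculation. Count the distinct genes in the sheet, divide by the total on your translated list, and present that number as DeepRibo's sensitivity for this sample.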